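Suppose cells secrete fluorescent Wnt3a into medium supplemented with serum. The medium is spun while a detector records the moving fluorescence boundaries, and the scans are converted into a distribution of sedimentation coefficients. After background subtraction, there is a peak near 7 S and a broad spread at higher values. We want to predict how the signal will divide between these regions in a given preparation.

Each region's area reflects the Wnt3a it contains. Afamin-bound molecules contribute A near 7 S, and larger assemblies contribute H. For total area T, H/T is already about one half with intact afamin. Heating serum at 56 °C impairs complex formation, so A/T falls and assemblies dominate. Serum content alone therefore cannot predict the split. Establish its heating history, then compare A/T using unheated, heated, and heated but afamin-supplemented serum from one lot. A larger H/T need not mean lost function, because the assemblies appear active and dissociable by Wnt-binding proteins.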